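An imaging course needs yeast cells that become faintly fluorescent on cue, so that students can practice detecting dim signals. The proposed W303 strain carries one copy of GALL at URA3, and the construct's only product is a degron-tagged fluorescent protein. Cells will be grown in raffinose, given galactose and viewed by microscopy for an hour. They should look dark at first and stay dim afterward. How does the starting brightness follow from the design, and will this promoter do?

Let P be the amount of reporter per cell, s its synthesis rate, g the dilution rate from growth and d the degradation rate. Assuming constant synthesis and first-order loss, and ignoring maturation,

dP/dt = s − (g + d)P.

At steady state, this gives P = s/(g + d), and the microscope records autofluorescence plus a signal proportional to P.

In raffinose, s is larger for GALL than for full-length GAL1, even though GALL is about 50-fold weaker in galactose. For a stable protein, d is near zero and the leak builds up to s/g. That is why a gene that must stay silent belongs under single-copy GAL1, in a strain kept on glucose, and why leak is measured with a stable reporter in the pre-induction medium.

Here the product carries a degron, which lowers that level by the factor g/(g + d). With such a reporter, GALL's raffinose leak stays below detection. No other product is accumulating unseen, so a dark image is all that the course requires, and the weak induction supplies the desired dimness. Use GALL as proposed.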